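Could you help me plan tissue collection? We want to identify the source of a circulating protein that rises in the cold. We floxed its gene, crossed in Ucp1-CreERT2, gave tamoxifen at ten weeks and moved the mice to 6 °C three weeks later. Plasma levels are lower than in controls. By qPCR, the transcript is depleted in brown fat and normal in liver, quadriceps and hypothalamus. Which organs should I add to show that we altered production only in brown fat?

Let a reporter cross choose the organs. Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells while hypothalamus, striatum and peripheral organs show normal target mRNA. You could double your panel and never collect that structure. Homogenizing whole brain would hide it too: losing cells that supply a fraction f of the transcript shifts qPCR by −log2(1 − f) cycles, just 0.03 cycles at 2%.

1. Cross your exact driver to Rosa26-tdTomato. Constitutive Ucp1-Cre is no substitute, since its pattern can differ.
2. Reproduce your induction age, tamoxifen schedule and housing temperatures. Include Cre-negative mice for background fluorescence and uninduced carriers for leakiness.
3. Examine organs broadly under a fluorescence stereomicroscope, then cut sections to identify labeled cells. Include the brain ventricles with the choroid plexus intact. This step matters most, because it finds sites you had no reason to suspect.
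4. In your floxed mice, dissect each positive site separately and test for the recombined allele by PCR, or use an in situ probe against the deleted exon. The reporter may recombine more readily than your gene.
5. Measure the transcript in white fat after cold exposure. It may stay normal despite browning, because deletion needs Cre and tamoxifen at the same time.
6. Ask whether your gene's function at any extra site could affect plasma levels. If so, confirm the source with an independent driver or local deletion.

Until then, write: "Target mRNA was reduced in brown fat but not detectably in liver, quadriceps or hypothalamus. Reporter recombination has been described with this line in a small fraction of choroid plexus cells, which we did not examine."

That observation rests on one qualitative report and establishes neither target loss nor a physiological effect. The driver remains highly selective for brown fat, and the exception matters little if the plexus does not express your gene.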